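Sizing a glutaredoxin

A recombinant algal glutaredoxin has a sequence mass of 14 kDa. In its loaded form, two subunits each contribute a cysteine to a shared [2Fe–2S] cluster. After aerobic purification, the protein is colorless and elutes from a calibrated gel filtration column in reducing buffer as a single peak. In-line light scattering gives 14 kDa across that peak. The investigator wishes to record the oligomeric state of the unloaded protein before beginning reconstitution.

The measured mass equals that of one chain, which makes the interpretation straightforward. Proteins that share a cluster between subunits need extra scrutiny when they purify as colorless dimers. In that circumstance, an adventitious metal such as zinc may be linking the cluster ligands, and the apo state cannot be assigned without strong chelation, a cysteine mutant and restoration of the cluster. Such a link always joins chains together. A preparation consisting of single chains contains no intersubunit bridge to explain.

The usual reading therefore holds, and the cluster-free glutaredoxin should be reported as a monomer under the conditions measured. State the buffer, the loading concentration, and the measured and calculated masses, and include the absorption spectrum as evidence that the cluster is absent. Overnight chelation is unnecessary for this assignment.

Reconstitution can proceed in the ordinary way, under anaerobic conditions with iron, sulfide, reductant and the glutathione that completes this type of site. Desalt the product and return it promptly to the same column, monitoring both protein and cluster absorbance. A new colored peak near 28 kDa would indicate dimerization on loading.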